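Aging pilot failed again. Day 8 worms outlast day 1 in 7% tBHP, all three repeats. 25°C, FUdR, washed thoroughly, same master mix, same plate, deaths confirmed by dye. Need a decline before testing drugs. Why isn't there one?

My best bet is that day 8 is too early. In 7% tBHP, resistance can rise until about day 10 before falling, making day 1 a poor baseline. That dose is roughly 0.7 M, whereas milder assays use about 5 to 15 mM and can rank ages differently. The rise may reflect real defenses, since it depends on SKN-1 and autophagy and persists when feeding is impaired. The age pattern varies between labs and assays, so locate your own peak.

Next is FUdR, which can increase stress resistance and has had a week longer to act on the old group.

For the next pilot, stagger cohorts so that days 1, 3, 8, 10, 12 and 14 are tested together at 7% and at 5, 10 and 20 mM, with about 40 worms per condition and untreated controls. Score 7% every 15 minutes. Score the lower doses hourly through the day and again at 24 hours, aiming for a young adult median of 6 to 10 hours.

If resistance peaks and then falls, make the peak your reference, and test drugs at several ages in case they shift it. If lower doses give an earlier decline, carry on with those. If only some FUdR-free worms, kept alongside by daily transfer, decline between days 1 and 8, drop FUdR. Should old worms still win, test your drugs on swimming rate or survival at 35°C, with swimming the safer bet for a clear decline.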